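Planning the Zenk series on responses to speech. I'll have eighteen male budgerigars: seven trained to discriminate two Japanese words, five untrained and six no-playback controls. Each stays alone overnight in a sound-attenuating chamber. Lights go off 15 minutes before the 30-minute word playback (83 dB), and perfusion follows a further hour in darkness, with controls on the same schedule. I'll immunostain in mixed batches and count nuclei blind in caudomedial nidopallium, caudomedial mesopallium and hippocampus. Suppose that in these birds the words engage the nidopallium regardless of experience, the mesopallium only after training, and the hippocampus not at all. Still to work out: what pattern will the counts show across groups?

Your counts will reflect whatever the birds heard in the hour or two before perfusion, so the first thing to consider is their own voices. Budgerigars answer sounds, and if trained birds called back more, hearing themselves could mimic a training effect in the mesopallium. That would take substantial calling, enough to rival half an hour of playback at 83 dB. But budgerigars generally fall quiet and sit still in darkness, and yours are alone and in the dark from before playback until perfusion. An occasional call is unlikely to change the group pattern.

The other question is whether earlier activity or the lights going out could raise background enough to hide the response. Overnight isolation keeps auditory induction low, any calling in the light ends at least 105 minutes before perfusion, and the controls share that history. Meanwhile, perfusion 90 minutes after playback onset catches the stimulus-driven protein near its peak. You should see some baseline staining, with ample room for an increase.

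Under your supposition, then, the caudomedial nidopallium will show similarly elevated counts in trained and untrained birds, both above the no-playback controls. The caudomedial mesopallium will show elevated counts only in trained birds, with untrained birds near control levels. The hippocampus will show similar counts in all three groups, at baseline but not necessarily zero. In the analysis, this corresponds to a group-by-region interaction, with the trained versus untrained contrast in the mesopallium carrying the evidence for an effect of experience.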